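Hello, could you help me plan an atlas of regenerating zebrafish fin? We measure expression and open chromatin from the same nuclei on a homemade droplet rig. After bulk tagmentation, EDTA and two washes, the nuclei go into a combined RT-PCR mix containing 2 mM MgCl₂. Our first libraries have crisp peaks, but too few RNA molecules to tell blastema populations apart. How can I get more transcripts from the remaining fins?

Most people would double the magnesium or extend reverse transcription, then choose whichever gives more UMIs. Both help RNA, but both reduce the share of ATAC reads in peaks (FRiP). The likely culprits are Tn5 and unbound adapters that persist through your cleanup and generate background in the droplet.

I would move to 4 mM MgCl₂ with two protective additions, mixed in before you make droplets. One is a decoy duplex at 1 µM final, which absorbs Tn5 and must not be amplifiable by your primers. The other is an adapter-complementary oligonucleotide at 0.5 µM final, blocked at its 3′ end. Begin with 90 minutes at 42°C, and keep gap filling ahead of denaturation.

The rescue is established only in mouse fibroblasts, so try it on spare fins first. From one preparation, run 2 mM, plain 4 mM, and 4 mM with each additive and with both. Downsample to equal depth. Proceed when you keep the higher UMI count, FRiP approaches its 2 mM level and barcoding is unimpaired.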